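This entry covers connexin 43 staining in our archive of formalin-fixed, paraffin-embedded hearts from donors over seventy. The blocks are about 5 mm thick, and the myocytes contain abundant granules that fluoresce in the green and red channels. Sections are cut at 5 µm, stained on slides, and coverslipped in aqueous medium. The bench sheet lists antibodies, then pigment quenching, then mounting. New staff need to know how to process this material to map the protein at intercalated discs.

Follow the bench sheet. Copper needs to precede antibodies when millimeters of tissue are labeled whole and solvent-cleared, because late treatment there suppresses specific staining. Here the stained specimen is a 5 µm section, so the customary order applies.

1. Deparaffinize, rehydrate, and perform the antibody's validated retrieval, because fixation can mask epitopes.
2. Block, then apply primary and secondary antibodies. Omit the primary on one slide to reveal fluorescence unrelated to the target.
3. Wash and apply the usual copper sulfate quench for the time established for slides. This dims lipofuscin, normally at a modest cost in signal.
4. Rinse and mount, so that excess copper is not carried under the coverslip.
5. For each new antibody and fluorophore, image an adjacent unquenched section at the same exposure. Experience with copper is mixed across laboratories, so confirm that the granules fade while the discs remain distinct.
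6. Keep the quench time constant across donors, so that differences in handling are not read as differences between hearts.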